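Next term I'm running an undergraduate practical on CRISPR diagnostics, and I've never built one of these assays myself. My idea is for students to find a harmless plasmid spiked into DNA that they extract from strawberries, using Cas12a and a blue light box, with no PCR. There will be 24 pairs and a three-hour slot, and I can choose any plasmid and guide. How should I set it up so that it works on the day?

Use plenty of plasmid, because without amplification you need nanomolar target for a dependable glow. Choose pUC19, and buy LbCas12a, a fluorescein and quencher labelled single-stranded DNA reporter, and two synthetic guides, preferably published ones, at TTTV PAMs. Unrelated DNA slows some guides much more than others, so favour spacers whose first eight bases are rich in purines, mainly A, with few U. That rule of thumb is for AsCas12a and may not carry over, so keep whichever guide glows sooner in spiked strawberry extract.

For 20 µL reactions, use 50 nM Cas12a, 60 nM guide, 1 µM reporter and 200 ng plasmid (about 5 nM) in the supplier's buffer, with 2 µL of extract. Incubate for 30 minutes at 37 °C and view through an orange filter in a darkened room.

The main risk is the extract, since detergent, alcohol and pectin can inhibit, while nucleases cause false positives. Have students wash the spooled DNA in 70% ethanol, dry it, dissolve it in Tris, heat it at 95 °C for five minutes and dilute it tenfold. Spike after cooling, using coded tubes of plasmid or water.

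Give each pair five reactions: two unknowns, unspiked extract, plasmid alone and water. Aliquot master mix that morning, enough for 150, and keep it dark on ice. Allow an hour for extraction, 30 minutes for setup and 45 for incubation and viewing.

Rehearse a month ahead with the actual light box, and freeze some tested extract to rescue failed preps.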